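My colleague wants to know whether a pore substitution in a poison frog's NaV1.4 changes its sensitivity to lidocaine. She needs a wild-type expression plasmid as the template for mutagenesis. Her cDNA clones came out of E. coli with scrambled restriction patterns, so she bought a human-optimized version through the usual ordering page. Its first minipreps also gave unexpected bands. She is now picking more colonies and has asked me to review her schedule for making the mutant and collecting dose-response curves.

The schedule needs time for resynthesis, since the drug comparison depends on an intact template. Routine optimization targets expression and can leave a sodium channel gene unstable in bacteria. If independent clones keep rearranging, she should stop picking colonies and redesign the gene. She should choose synonymous codons that differ most from the native DNA, break ties away from the failed purchase, and order it with supplier optimization disabled. Support for this comes from very few frog genes, so she should fully sequence the regrown plasmid before making any mutant.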